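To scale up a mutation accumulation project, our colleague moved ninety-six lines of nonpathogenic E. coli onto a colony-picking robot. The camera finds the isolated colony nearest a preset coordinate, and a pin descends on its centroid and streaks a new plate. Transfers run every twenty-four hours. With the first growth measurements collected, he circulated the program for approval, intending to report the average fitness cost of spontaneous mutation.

The preset coordinate makes an impartial choice of colony, but the pin then samples the same habitat with mechanical precision. Colony centers are starved and probably reward endurance. Lines repeatedly founded from them tend to grow more slowly and withstand stress better than lines founded from edges, so the reported cost could be inflated. Offsetting the pin toward the edge would reverse the bias.

I recommend replacing the pin touch with a harvest and a mixing step. Retain the coordinate and schedule, sweep the colony's full footprint into 1 mL sterile PBS in a deep well, and mix until no aggregates remain. Plate promptly from that well, using a dilution validated for colony spacing. If the robot cannot collect the rim while avoiding neighbors, harvest by hand.

Occasional viable counts will convert transfers to generations, at approximately log₂ of the cells per colony. Some selection during growth will persist.

Nobody can assume the bias's magnitude on this instrument. He should label the existing lines as centrally sampled and test their stress survival against the founder's.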